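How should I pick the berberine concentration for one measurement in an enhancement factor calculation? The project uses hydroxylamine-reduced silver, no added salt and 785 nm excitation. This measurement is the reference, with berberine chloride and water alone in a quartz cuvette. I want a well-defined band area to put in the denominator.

**Best answer:** Wanting more signal invites adding more compound, which can backfire wherever the compound also assembles the structure that produces the signal. In your silver mixtures, berberine decides which aggregates form. Their signal is greatest near 1 µM, several times lower at 10–100 µM, and absent at 0.1 µM.

The reference cuvette, however, contains no particles to aggregate. It gives ordinary Raman scattering, which is weak and grows in proportion to the amount dissolved. Make the solution as concentrated as will comfortably dissolve, in the millimolar range, and note the exact value. Accumulate until the band is clear, subtract a water spectrum, and divide the area by concentration and exposure time.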